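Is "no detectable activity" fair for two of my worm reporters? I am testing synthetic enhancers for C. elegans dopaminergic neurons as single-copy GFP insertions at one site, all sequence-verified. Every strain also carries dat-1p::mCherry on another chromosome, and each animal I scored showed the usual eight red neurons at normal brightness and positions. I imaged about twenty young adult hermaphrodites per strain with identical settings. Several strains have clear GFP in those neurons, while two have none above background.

Yes, that wording is fair. A blank reporter becomes ambiguous when nothing shows that the target cells are still there in that particular strain. If they have been lost or have switched identity, a functional enhancer can appear silent, even with a verified insert and positive strains at the same site. In that situation you would stain for an independent cell marker and call the result inconclusive if it was missing too.

Your mCherry has already answered that question. It is driven by a dopaminergic identity gene's promoter, is separate from the test construct, and shows a normal set of neurons in the very animals that lack GFP. An additional stain is unnecessary.

Go ahead and score as usual. Outline the neurons in the red channel, compare their green signal with background, and count both strains as negatives among all the designs tested. You could write, "No GFP was detected in mCherry-positive dopaminergic neurons of young adults," followed by the number of animals per strain. Keep the stage in that sentence, since you have not examined embryos or larvae.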